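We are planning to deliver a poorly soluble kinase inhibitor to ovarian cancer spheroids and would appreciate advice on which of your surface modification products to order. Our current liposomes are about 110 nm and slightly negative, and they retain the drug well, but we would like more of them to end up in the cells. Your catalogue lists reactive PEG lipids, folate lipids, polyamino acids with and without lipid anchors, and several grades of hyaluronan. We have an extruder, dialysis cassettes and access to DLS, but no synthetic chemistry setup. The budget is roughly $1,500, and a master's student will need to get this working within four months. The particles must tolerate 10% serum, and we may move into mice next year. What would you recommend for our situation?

I would order folate-PEG-DSPE and plain methoxy-PEG2000-DSPE, provided your cells express folate receptor alpha. This needs no chemistry, changes a working formulation very little and suits both serum and later mouse work. Check the receptor by flow cytometry before ordering. IGROV-1 is usually strongly positive, while A2780 is low.

1. Buy the smallest packs, plus a nonexchanging lipid dye such as DiD. Choose a PEG3400 or PEG5000 folate spacer if available, so the ligand clears the surrounding PEG. Confirm prices, and aim to reserve a third of the budget for antibody and consumables.
2. In month one, add 0, 0.1, 0.5 or 1 mol% folate lipid to your lipid film, with about 4 mol% methoxy-PEG lipid and 0.2 mol% dye. Extrude and dialyse as usual.
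3. In month two, check size and drug retention over 24 to 48 hours in 10% serum at 37 °C. Aim for a PDI below 0.2. Measure the drug itself, since hydrophobic inhibitors can transfer to albumin while size stays unchanged.
4. Next, compare monolayer uptake after two to four hours, with and without 1 mM free folate as a competitor. Use folate-free RPMI for several days beforehand and during the test, because ordinary medium masks targeting.
5. Take the best formulation into spheroids. Measure uptake after dissociation, penetration by confocal imaging and killing against untargeted liposomes and free drug.

If the cells lack the receptor but express CD44, choose hyaluronan of roughly 20 to 50 kDa over a layer of unanchored poly-L-arginine. Poly-L-glutamate is another good outer layer for ovarian cancer cells, although it tends to remain at the cell surface. Order it unanchored too, since densely packed lipid-anchored poly-L-glutamate can lower cell association below that of bare liposomes, probably by forming a PEG-like brush. This may vary with the cells and polymer, so test any coating against your current liposomes. Layering needs more strongly anionic liposomes, careful titration and removal of excess polymer, ideally by tangential flow filtration, so it is the harder student project.

I would skip reactive PEG lipids unless you need a particular antibody or peptide, and avoid exposed cationic coatings, which tend to aggregate in serum and clear quickly in mice.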